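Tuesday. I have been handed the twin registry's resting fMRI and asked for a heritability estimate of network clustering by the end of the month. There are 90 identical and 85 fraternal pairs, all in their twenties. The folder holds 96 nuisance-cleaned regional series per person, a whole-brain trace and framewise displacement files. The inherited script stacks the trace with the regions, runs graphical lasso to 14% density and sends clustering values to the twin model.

The twin model will accept whatever makes siblings resemble each other, including how still they lie. I therefore need to sort out the clustering values first. At 14%, I am inside the range of about 5–25% where graphical lasso stays sensitive to movement. I could expect it to cope alone only with denser graphs.

Stacking the trace looks like a correction, but I should expect the same motion relationships as if it were omitted. Perhaps shrinkage removes its edges, although that explanation is unproven. Taking it out beforehand is what helps.

So I will fit x = a + b·g + e per region, with g the trace, and send only the 96 residual series onward, retuning everyone's penalty to 14%. I will also keep unregressed networks, because removal can distort differences between people.

Support for this is thin, so I will compare the versions' clustering–displacement correlations across 2–50% density, bootstrapping whole twin pairs. Then I will estimate heritability from both, with mean displacement and mean pairwise correlation as covariates, noting that adjustment could remove some real inherited variation.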